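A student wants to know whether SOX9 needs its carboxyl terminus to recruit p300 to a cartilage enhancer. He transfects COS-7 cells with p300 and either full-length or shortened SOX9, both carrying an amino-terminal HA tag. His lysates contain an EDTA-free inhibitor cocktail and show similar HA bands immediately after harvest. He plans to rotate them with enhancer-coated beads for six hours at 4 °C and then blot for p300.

Most people would first compare the two p300 bands and take a weaker one as evidence of a missing contact.

**1. Why could that mislead him despite the matching HA inputs?**

Those inputs describe only the start. His cocktail does little against the proteasome, so shortened SOX9 could be selectively destroyed during rotation, even in the cold. No normalization recovers information from a bait that is mostly gone.

**2. What should he add, and how will he know that it works?**

He should add fresh MG-132 to every lysate, including controls, and maintain 20 µg/mL throughout binding alongside the cocktail. The evidence comes from just one other protein, so he needs a pilot against DMSO. In whole reactions with beads, final divided by starting signal should approach one for both SOX9 forms and p300. Otherwise, he should shorten the rotation or adjust the inhibitors.

**3. Once the proteins are stable, what else governs recovery?**

Site arrangement and partner supply both matter. He should retain the enhancer's paired SOX9 sites and verify that they support recruitment. Because the constructs may shift p300 levels, he should calculate bound/input p300, subtract the p300-only ratio, and compare at similar HA recovery.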